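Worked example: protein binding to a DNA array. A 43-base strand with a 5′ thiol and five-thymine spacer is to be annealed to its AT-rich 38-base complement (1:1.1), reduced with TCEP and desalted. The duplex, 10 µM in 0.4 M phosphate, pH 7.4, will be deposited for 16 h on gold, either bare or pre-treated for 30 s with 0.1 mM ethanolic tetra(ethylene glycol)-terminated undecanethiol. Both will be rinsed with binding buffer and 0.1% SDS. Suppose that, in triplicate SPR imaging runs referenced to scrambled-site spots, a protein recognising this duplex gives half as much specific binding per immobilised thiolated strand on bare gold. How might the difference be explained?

Binding is expressed per thiolated strand, so a smaller amount of immobilised DNA cannot itself explain the result, and the scrambled spots subtract most nonspecific binding. It is tempting to conclude that the protein simply reaches duplexes less easily on bare gold. That assumes, however, that every thiolated strand still has its partner.

Could deposition have separated them? In solution, a 38-base-pair duplex in 0.4 M phosphate is stable at room temperature. Bare gold changes the balance because it binds exposed bases strongly, especially adenine. An AT-rich duplex frays readily, and over 16 hours the gold can capture opened bases and progressively unzip it. Released complement may adsorb nearby or be rinsed away, while the thiolated strand stays and is counted. The 10% excess of complement offers little protection against this. The glycol thiol covers much of the gold beforehand, so the two surfaces would not suffer equally.

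If only half as many tethered strands remained paired on bare gold, that would give the whole twofold difference with no change in binding per intact duplex. Flattened or crowded duplexes could also contribute, and these SPR data cannot separate the causes. To do so, label each strand in parallel preparations and compare complement-to-thiolated-strand ratios after rinsing, remembering that retained complement is not necessarily paired.

A leading explanation is therefore that bare gold carries fewer intact duplexes per tethered strand, which must be checked before attributing the difference to accessibility.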